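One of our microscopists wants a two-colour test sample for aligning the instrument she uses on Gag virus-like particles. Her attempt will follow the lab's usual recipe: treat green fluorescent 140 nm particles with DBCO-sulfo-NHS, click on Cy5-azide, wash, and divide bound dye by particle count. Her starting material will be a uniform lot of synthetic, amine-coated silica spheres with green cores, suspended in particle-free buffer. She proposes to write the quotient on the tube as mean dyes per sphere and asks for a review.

Her calculation is appropriate. The same recipe gives a misleading figure with Gag virus-like particles harvested from cultured human cells. Those stocks contain a minority of extracellular vesicles, which take most of the dye while few of the Gag particles become detectably labelled. The error there lies in assigning a mixture's average to one of its two populations.

The deciding fact here is the starting material. A uniform lot of synthetic silica in clean buffer contains nothing shed by cells. Spheres are the only particles available to react and the only particles she will count, so the average belongs to them.

She can work in the ordinary way:

1. Disperse the spheres in an amine-free reaction buffer such as PBS at pH 7.4. Set up the usual replicates and a blank that receives no DBCO.
2. Add DBCO-sulfo-NHS and incubate with mixing, following the lab's recipe.
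3. Add Cy5-azide to both samples and blank, and let the click reaction run away from light.
4. Pellet and wash the spheres to remove unbound dye, then resuspend them in a known volume.
5. Count the washed spheres by nanoparticle tracking, so that the denominator reflects what she has recovered.
6. Read Cy5 against standards and subtract the blank.
7. Multiply the dye concentration in moles per litre by Avogadro's number, and divide by the number of spheres per litre.

For example, if the corrected Cy5 concentration were 50 nM, she would have about 3.0 × 10^16 dye molecules per litre. A count of 1.0 × 10^11 spheres/mL is 1.0 × 10^14 per litre, giving about 300 dyes per sphere.

The plan is approved as written. She should run the labelling and mark the tube with the quotient as its mean dyes per sphere.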